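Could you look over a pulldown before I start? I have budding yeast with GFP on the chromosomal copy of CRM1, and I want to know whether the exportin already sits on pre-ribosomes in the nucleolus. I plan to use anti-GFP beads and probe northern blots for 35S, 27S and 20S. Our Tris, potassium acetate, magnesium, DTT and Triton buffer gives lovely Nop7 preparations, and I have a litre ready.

Save that litre for Nop7. Although it suits assembly factors, it can leave Crm1 with only background pre-rRNA, including the 35S you care about.

Make 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, plus protease inhibitors. With NP-40 Alternative, this recovers 35S, 27S and 20S without added Ran. The evidence is limited and the decisive ingredient unknown, so adopt everything.

Chill cultures for five minutes with 0.1 mg/ml cycloheximide. Lyse in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide. Combine 15 A260 units of cleared extract (250 µl) with 500 µl phosphate buffer, RNase inhibitor and NP-40 at 0.2% final. Bind to 25 µl beads for two hours at 4°C, then wash four times in phosphate buffer with 0.2% NP-40. Blot one fifth for bait and extract RNA from the remainder.

Include untagged cells and Pwp2-GFP, which should retrieve 35S and 23S but no later species. If Crm1 lacks its known pre-40S and pre-60S cargoes, missing 35S means nothing. Compare both buffers on one extract before concluding.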